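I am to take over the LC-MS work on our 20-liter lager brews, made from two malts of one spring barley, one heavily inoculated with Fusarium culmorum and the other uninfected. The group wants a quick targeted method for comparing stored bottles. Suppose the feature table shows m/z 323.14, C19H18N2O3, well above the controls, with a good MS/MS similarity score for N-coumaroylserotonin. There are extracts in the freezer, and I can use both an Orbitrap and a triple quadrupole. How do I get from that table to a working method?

Most people would buy N-coumaroylserotonin, tune on it and enter 323.1 → 147.04. It is tempting, since a plant defense amide makes sense in infected barley. But in this kind of lager the raised feature is a different compound. It leaves the column at another time and gives m/z 131.05 where the standard gives 147.04. I could get a beautiful calibration curve from a method that misses my analyte.

The evidence in the table can't protect me from that. Isomers have identical precursor masses, and a similarity score can stay high when one telling fragment differs. So I'll still buy the standard, and work in this order.

1. I'll split an infected-malt extract and spike one portion with the standard.
2. I'll record positive-mode MS/MS of 323.14 from both portions on the Orbitrap, using the same gradient.
3. I'll overlay the chromatograms to see whether the spike enlarges the native peak or appears separately.
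4. I'll read the acyl ion under each peak. These amides commonly break at the amide bond, giving 147.04 for coumaroyl and 131.05 for cinnamoyl, which has one oxygen fewer. This step and the overlay decide everything after them.

A match in retention and diagnostic fragments would let me use the standard as usual. What I expect is a separate native peak giving 131.05, which firmly excludes N-coumaroylserotonin. The compound is then likely a cinnamoyl amide with the remaining oxygen on its amine half, though that amine could be an oxygenated serotonin or another oxidized tryptamine. I'll enter it as a putative oxygenated cinnamoyl-serotonin derivative.

For that peak, my first attempt on the triple quadrupole will be 323.1 → 131.05. Seeing the fragment on the Orbitrap doesn't establish sensitivity or selectivity in a targeted run. I'll therefore try it on beer from each malt, looking for a clear signal at the native retention time, and open the stored bottles only after that works.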